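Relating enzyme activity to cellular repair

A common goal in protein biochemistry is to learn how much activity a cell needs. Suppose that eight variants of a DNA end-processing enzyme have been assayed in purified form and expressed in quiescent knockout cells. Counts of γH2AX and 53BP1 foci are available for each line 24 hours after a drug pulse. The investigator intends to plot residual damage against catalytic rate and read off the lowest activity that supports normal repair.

The vertical axis must measure physical breaks. Both markers belong to one signaling pathway and can fade over broken DNA in some genotypes, making a severe variant look adequate and the threshold too low. Run neutral comets on every line, including wild type, empty vector and especially variants whose foci clear. Use an unsaturating dose, score apoptotic comets separately, and plot treated minus vehicle mean tail moment at 24 hours from at least three independent experiments. How often foci mislead is poorly known, and no general factor corrects them, so compare the assays for each variant.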